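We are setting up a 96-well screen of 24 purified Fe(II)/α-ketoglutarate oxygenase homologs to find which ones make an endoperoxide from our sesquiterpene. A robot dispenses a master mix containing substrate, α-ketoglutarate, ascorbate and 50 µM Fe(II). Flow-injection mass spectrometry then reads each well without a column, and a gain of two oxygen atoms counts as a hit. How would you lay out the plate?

Take the iron out of the master mix. Proteins purified without chelators may carry enough to turn over, whereas surplus Fe(II), recycled by ascorbate, can convert an endoperoxide into an isomer. Your detector would score both identically, and you might later isolate the isomer and misassign a good enzyme.

Give each homolog four wells. The primary well has no added iron, the second has 100 µM FeSO₄, the third has 1 mM EDTA, and the fourth lacks α-ketoglutarate. Stop the reactions without acid.

Use flow injection only to find turnover, then put the first two wells of each hit through an LC column. If iron swaps one peak for another at the same mass, scale up the unsupplemented condition for NMR and a chemical test of the peroxide. How often this happens is unknown, so check every hit.

A homolog active only with the supplement may have lost its metal during purification. Load it with iron, desalt it and retest it before classifying it.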